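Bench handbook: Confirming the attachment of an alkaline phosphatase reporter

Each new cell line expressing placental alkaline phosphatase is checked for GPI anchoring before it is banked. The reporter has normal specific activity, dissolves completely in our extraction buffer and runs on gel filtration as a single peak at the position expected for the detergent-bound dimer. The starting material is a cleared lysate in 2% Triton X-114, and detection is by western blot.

Calling the reporter anchored simply because it enters detergent would be a mistake, since transmembrane proteins do the same. The evidence must come from cleavage by phosphatidylinositol-specific phospholipase C (PIPLC).

1. Use the lysate in its native state. Guanidine treatment and its subsequent removal are for misfolded or insoluble proteins, whose aggregates can stay aqueous despite an anchor. This reporter is an active, fully soluble dimer, so the ordinary assay is appropriate.
2. Warm to 37°C for 10 minutes and centrifuge unchilled at 21,000 × g for 10 minutes. This collects anchored protein in the lower phase.
3. Redissolve that phase in cold PBS containing 0.1% Triton X-114. Incubate matched portions with and without 8 U PIPLC for 2.5 hours at room temperature, so that any difference reflects the enzyme.
4. Repeat the separation, precipitate each phase with carrier BSA, and load equal proportions so that lanes are comparable.
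5. Accept anchoring if PIPLC depletes the detergent band. The released form may blot faintly because it binds PVDF poorly. If nothing moves, check the enzyme by probing for an endogenous anchored protein.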